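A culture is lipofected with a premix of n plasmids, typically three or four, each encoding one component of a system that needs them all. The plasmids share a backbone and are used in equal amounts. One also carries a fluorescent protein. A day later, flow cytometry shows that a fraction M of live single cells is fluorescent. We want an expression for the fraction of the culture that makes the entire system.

Cells take up thousands of copies, but uptake does not ensure expression, so we must classify cells by what they express.

Let A be the fraction expressing anything, and c the share of those expressing everything. Complete cells, Ac, all show the marker. Partial cells, A(1−c), show it with probability q. Hence M = A[c + q(1−c)], and eliminating A gives:

Complete fraction = M × c / [c + q(1−c)].

A partial cell expresses between one and n−1 plasmids. If plasmids behave alike, q lies between 1/n and (n−1)/n.

Expect c near one half for three plasmids and one third for four, even with extra DNA. For four, the derived estimate is roughly 0.4M to 0.65M. These c values come from limited conditions, and efficient transfection may raise them.

M alone cannot reveal c or identify the complete cells. To measure them, give each plasmid its own reporter, compensate with single-plasmid transfections, and set each threshold on cells receiving all the other plasmids. Count live singlets above every threshold, and divide by the any-positive count to obtain c.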